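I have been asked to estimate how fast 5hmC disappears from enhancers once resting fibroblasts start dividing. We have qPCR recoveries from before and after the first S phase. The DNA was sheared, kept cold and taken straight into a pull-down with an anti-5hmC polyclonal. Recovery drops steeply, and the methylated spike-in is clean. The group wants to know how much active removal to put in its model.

Before modelling anything, I need to think about what replication does to my target. An old hmC that faced mC now faces fresh, unmodified C. Our fragments were still duplexes, and an antibody can recognize hmC/mC while almost missing hmC/C, even when plentiful. I could be fitting a removal rate to bases that never left. The spike-in doesn't reassure me, since mC can assist binding without being bound itself.

This behaviour is only documented for one polyclonal on short probes, so I'll test ours. I need matched single-CpG duplexes with hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, annealed with surplus unlabelled strand, plus an hmC single strand. Each goes overnight at 4°C at 0.75 nM, with a few micromolar competitor duplex and antibody titrated around 1:100 and 1:200. From a cold native gel I'll take shifted/(shifted + free), looking above all for hmC/C falling below hmC/mC.

For the model, I'll repeat the pull-down on denatured DNA alongside IgG. Only loss beyond the twofold dilution from replication will count as possible removal.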